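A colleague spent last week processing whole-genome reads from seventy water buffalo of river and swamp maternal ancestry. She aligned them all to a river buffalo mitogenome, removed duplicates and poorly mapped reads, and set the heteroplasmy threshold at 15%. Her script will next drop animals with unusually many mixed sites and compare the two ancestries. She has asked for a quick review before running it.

The script needs a remapping stage ahead of both the exclusion and the comparison. Swamp animals are being measured against another deep lineage, which can add many false mixed sites even with deep coverage and these filters. As written, it could discard swamp buffalo disproportionately and still report that the remainder are more heteroplasmic.

She should keep all seventy for now and confirm their lineages on a coding-region tree. She then needs a river and a swamp reference, each complete, close to its lineage's root, and free of nonsense variants or numerous private mutations. Every animal should go through the same pipeline once per reference. Evidence on the size of this bias is limited, so she should check whether each group's mixed and missing counts rise on the other's sequence.

Only the matched alignments should go forward. From those, she can set exclusion limits at the upper quartile plus 1.5 interquartile ranges, separately by lineage if the distributions differ, and present the comparison with and without exclusions. Surviving calls may still reflect contamination or nuclear copies.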